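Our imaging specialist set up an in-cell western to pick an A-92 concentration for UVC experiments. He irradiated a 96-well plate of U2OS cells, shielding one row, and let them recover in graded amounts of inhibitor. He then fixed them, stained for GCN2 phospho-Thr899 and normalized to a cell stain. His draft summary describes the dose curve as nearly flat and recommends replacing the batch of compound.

The batch may be fine. A-92 can stop GCN2 from phosphorylating eIF2α while leaving Thr899 autophosphorylation largely intact, whatever instrument reads the signal. He should repeat the plate, measuring phospho-Ser51 relative to total eIF2α, with every dose in both irradiated and shielded wells. The right concentration is the lowest that prevents the UV-induced rise without raising the ratio in shielded wells, as too much drug can do. Remaining Thr899 signal is acceptable. Since findings differ between labs, he should confirm that GCN2 depletion gives comparable suppression.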